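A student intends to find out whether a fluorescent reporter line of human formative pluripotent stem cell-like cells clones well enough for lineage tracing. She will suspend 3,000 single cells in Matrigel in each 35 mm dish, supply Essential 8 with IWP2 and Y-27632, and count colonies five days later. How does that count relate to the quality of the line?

A cell must first survive embedding, with probability s, and then grow into a visible colony, with probability g. Assuming one founder per colony and no merging, the expected count is 3,000 × s × g. Percentage cloning efficiency, 100 × colonies / 3,000, thus estimates 100sg.

The count cannot separate the two factors. Sparse cells in this medium die despite Y-27632, so a small s can make a healthy line look poor. Seeding more replicates only measures that low product more precisely.

The useful step is to raise s. Including 1% human serum albumin, or 100 mg per 10 mL, with 10 µM Y-27632 brings survival close to that obtained with CloneR. She should use this medium, containing 2 µM IWP2, both to suspend the cells and to cover the set gel, and retain every supplement for five days.

Because the outcome differs among laboratories, she should run three dishes with albumin beside three without and compare their day-5 counts. She should seed with albumin by default and judge the reporter line from the supplemented dishes.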